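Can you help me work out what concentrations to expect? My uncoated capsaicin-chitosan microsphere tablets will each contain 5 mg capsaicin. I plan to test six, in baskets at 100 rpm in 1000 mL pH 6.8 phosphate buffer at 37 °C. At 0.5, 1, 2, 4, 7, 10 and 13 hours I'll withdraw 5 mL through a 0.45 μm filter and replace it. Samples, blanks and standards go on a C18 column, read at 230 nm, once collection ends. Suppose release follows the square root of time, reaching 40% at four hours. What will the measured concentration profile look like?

Expect a curve that rises quickly and then gradually flattens, at about 0.71, 1.00, 1.41, 1.98, 2.62, 3.12 and 3.55 μg/mL at 0.5, 1, 2, 4, 7, 10 and 13 hours, with some scatter among the six tablets.

Complete release of 5 mg into 1000 mL would give 5 μg/mL. Reaching 40% at four hours means that the percentage released is 20 times the square root of the time in hours. That gives 14, 20, 28, 40, 53, 63 and 72% at your sampling times, equivalent to 0.71, 1.00, 1.41, 2.00, 2.65, 3.16 and 3.61 μg/mL.

The measured values fall slightly below these because each withdrawal and replacement removes 0.5% of the dissolved capsaicin. By the last sample, the six earlier withdrawals have taken about 54 μg, lowering the reading by only 1.5%. You can add that back when calculating cumulative release, but it barely affects the shape. Plotted against the square root of time, your concentrations should lie close to a straight line through the origin.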